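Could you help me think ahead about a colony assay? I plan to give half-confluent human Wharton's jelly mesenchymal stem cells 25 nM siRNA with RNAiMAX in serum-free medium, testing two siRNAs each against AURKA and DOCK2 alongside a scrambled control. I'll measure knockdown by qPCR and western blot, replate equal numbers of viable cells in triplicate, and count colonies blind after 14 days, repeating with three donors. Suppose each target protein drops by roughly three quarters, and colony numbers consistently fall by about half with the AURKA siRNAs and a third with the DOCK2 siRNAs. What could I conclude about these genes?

If this result misled you despite clean controls, I would look first at something all the wells share. Lipid transfection without serum might shift the cells away from their stem cell identity, so that you were testing the genes in an altered cell type. However, the scrambled cells get the same treatment, so that shift would have to change their dependence on these genes to explain the differences. That is unlikely after one brief transfection at 25 nM, particularly if the controls still form normal colonies.

The other unseen step lies between replating and counting. A viable cell can fail to score because it attaches poorly, dies or divides too slowly. Given AURKA's role in mitosis, impaired division could explain its whole effect. That would still be a real loss of colony formation, so it limits only what you can say about mechanism.

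You could conclude that AURKA and DOCK2 each support colony formation by these cells under your conditions. Agreement between two siRNAs across three donors, with confirmed protein loss, makes off-target effects unlikely. The counts would not establish a specific role in stemness, and I wouldn't rank the genes by a half versus a third, since knockdown is partial and will fade over the 14 days.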